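With greasy or self-associating materials, a bigger dose sometimes produces a smaller response.

An oily antibacterial peptide, placed in a hole in an agar plate, can stop nearby bacteria growing when applied sparingly, yet leave no clear ring when applied generously. Nobody knows why, but a generous test alone would miss it.

Likewise, a long-lasting gel film holding nanoparticles of a barely soluble drug can deliver fewer micrograms as its payload grows, probably through precipitation within the gel. Both failures invite the mistake of dismissing a useful material.

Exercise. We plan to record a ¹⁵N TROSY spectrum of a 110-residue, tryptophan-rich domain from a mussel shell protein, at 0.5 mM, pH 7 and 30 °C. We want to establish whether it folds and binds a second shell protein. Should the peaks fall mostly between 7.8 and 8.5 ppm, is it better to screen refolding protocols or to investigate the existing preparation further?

Solution. The verdict would depend on a hydrophobic substance tested only when abundant, which is where such substances can underperform. Missing dispersed peaks correspond to the missing ring or drug, although the mechanism is particular to NMR. Large aggregates broaden core signals beyond detection, even with TROSY, while flexible regions persist. This is only a suspicion for the mussel domain, but refolding could waste weeks on a folded protein.

Investigate the existing preparation. Record at about 20 μM with a much longer acquisition, then with CHAPS increased stepwise to about 10 mM. The appearance of many dispersed peaks would support folding with aggregation. As detergent may block the interaction, also mix labeled partner with a slight excess of unlabeled domain without CHAPS, and compare peak heights and positions with a nonbinding control.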